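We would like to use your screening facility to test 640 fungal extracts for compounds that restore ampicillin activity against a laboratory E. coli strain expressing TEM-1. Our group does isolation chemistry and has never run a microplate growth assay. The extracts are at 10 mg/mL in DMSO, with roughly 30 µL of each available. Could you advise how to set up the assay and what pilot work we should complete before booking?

We suggest screening each extract at 100 µg/mL with and without a subinhibitory ampicillin concentration, reading growth by OD600. In 384-well plates, that takes 0.5 µL per 50 µL well and gives 1% DMSO. Duplicates of both conditions need eight plates and 2 µL per extract, plus dispensing dead volume.

Do the first pilots in 96-well plates at 100 µL, ideally with a microbiologist, and allow two to three weeks.

1. Standardise growth in cation-adjusted Mueller-Hinton broth at 5 × 10⁵ CFU/mL, checked by colony counts, for 16 to 20 hours at 37 °C. Inoculum strongly affects β-lactamase resistance. Confirm that 1% DMSO is tolerated.
2. Measure the MIC on three days using twofold dilutions of fresh ampicillin, up to about 8 mg/mL. If it runs to several mg/mL, a low-copy TEM-1 strain will give a more sensitive screen.
3. Titrate fresh clavulanate against one quarter and one eighth of the MIC. Choose the higher ampicillin level that reliably permits full growth alone, and a clavulanate dose that abolishes growth only in combination.
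4. Run half a plate each of ampicillin plus DMSO and ampicillin plus clavulanate. Aim for a Z′, which measures control separation, of at least 0.5 on two days. This needs repeating in the final plate format.
5. Test about 20 varied extracts, including some spiked with clavulanate to reveal masking. Subtract a time-zero reading to correct for colour, and incubate in a humid box to limit edge evaporation.

In the screen, include both controls, drug-free growth wells and sterile blanks on every plate. A reasonable starting hit threshold is at least 70% inhibition with ampicillin and under 20% without. Retest hits as dilution series, along with extracts that kill alone, since toxicity can hide potentiation. A nitrocefin assay then identifies likely TEM-1 inhibitors.

When booking, please send the pilot data and strain details, and confirm the source plate type with us before transferring your extracts.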